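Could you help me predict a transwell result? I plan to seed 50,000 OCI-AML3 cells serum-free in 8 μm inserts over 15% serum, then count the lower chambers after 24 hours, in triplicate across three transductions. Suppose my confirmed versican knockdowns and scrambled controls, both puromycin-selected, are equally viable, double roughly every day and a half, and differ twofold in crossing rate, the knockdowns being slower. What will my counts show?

Your knockdown lower chambers should contain about half as many cells as the scrambled controls. For illustration, if you recover 10,000 control cells, expect roughly 5,000 knockdown cells. The absolute numbers depend on the baseline crossing rate.

Because the assay lasts 24 hours, the counts will include some cell division, so it is reasonable to ask whether growth could produce the gap. A doubling time of a day and a half allows at most about a 1.6-fold increase, and probably less while the cells are in the serum-poor insert. To create a twofold difference by itself, though, growth or survival would have to differ substantially between the groups. Yours divide at the same rate and are equally viable, so division raises both counts by about the same factor and cancels in the ratio.

Average the triplicate wells within each transduction and compare the three knockdown-to-control ratios. They should cluster near 0.5, reflecting slower migration of the versican knockdowns.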